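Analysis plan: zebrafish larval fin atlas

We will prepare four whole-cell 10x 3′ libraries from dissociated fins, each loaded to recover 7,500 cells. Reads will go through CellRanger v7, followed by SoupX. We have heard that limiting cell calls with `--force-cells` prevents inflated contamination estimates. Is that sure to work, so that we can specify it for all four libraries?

No, it is not assured for fin tissue. Surplus low-UMI barcodes counted as cells can raise SoupX's estimate, as they do in some whole-cell fly pupal leg libraries, and an overestimate removes too many counts. We will therefore test each library before accepting its default calls.

We will run SoupX on the default calls and on the top 7,000, 8,000 and 9,000 barcodes ranked by UMIs, and examine the excluded barcodes for distinct markers.

- If every estimate is low, we will apply no cap.
- If every estimate is high, we will investigate real contamination and marker choice.
- If estimates fall but the excluded barcodes have their own markers, we will first try retaining them and estimating from confident cells.
- If estimates fall to a plateau and there are no such markers, we will rerun `cellranger count` with `--force-cells=9000`.

In capped libraries, any low peak in the log-UMI histogram should shrink but stay visible, and we will raise the cap if it disappears. We will then cut at that library's trough and apply our usual fin quality filters.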